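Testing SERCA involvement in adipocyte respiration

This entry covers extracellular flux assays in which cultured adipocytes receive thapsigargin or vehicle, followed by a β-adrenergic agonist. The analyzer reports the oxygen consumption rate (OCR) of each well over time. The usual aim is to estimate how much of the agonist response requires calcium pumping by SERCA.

1. Record untreated OCR (B), because pretreatment would hide the drug's own effect.
2. Inject thapsigargin or vehicle and read for about an hour (D), since thapsigargin can raise resting respiration.
3. Add agonist and record the peak (P).
4. Calculate the sensitive fraction from group means: 1 − (P − B)drug / (P − B)vehicle. Subtracting D or inhibitor-only wells would count any resting rise as inhibition, even with identical peaks.
5. Consider dependence only if P − B falls, and exclude toxicity, which also lowers respiration.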